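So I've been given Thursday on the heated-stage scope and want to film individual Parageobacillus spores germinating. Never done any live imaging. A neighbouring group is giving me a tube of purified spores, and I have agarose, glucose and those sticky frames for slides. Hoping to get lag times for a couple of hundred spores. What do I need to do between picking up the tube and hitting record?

The main job is to mount the spores on a glucose agarose pad while keeping them cool until filming, so you have a clear time zero. Ask the donors for their buffer, temperature and activation conditions, whether they purified with ethanol, and whether this strain responds to glucose. Refrigerate the tube, and before Thursday test a little in 100 mM glucose at 55 to 60 °C for an hour, looking for phase darkening. Water-washed spores will probably need activating at 100 °C for 30 minutes. Use ethanol-treated spores without that step, because ethanol already activates them and heating afterwards can almost abolish the glucose response. If the history is unclear or few respond, compare heated and unheated aliquots, or try germinating in LB. Check that the stage and objective can take 55 to 60 °C too, since many are only meant for 37 °C.

On the day, preheat the stage for an hour. Melt 1.5% agarose in their buffer (or 10 mM phosphate, pH 7.5 to 8), add glucose to 100 mM, pipette it into a frame on a slide and flatten it with a second slide. Once set, uncover it and trim to leave an air gap. Add 1 to 2 µl of spores at about OD600 1, activated and cooled if needed, let the spot dry and seal with a coverslip. Make a glucose-free control too.

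Use a spare slide to set up phase contrast, exposure and autofocus, aiming for 50 to 100 separate spores per field. A dry 40x or 60x objective is easiest, because oil objectives draw heat from the sample. Set one frame every 15 seconds for 60 to 90 minutes with fixed exposure, over three or four fields if the stage is motorised, or successive fresh slides if not.

Put the real slide on, call that time zero and record immediately. Stay for the first ten minutes, as focus drifts during warming and can mimic germination. Lag is the time until each spore starts its rapid darkening and includes warm-up, so measure that on the spare with a fine thermocouple if you can. Count the spores that never change, too.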